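A marker that seems to name one population often belongs to others that nobody was considering. Today's reading gave me two examples. In mouse marrow grown with the factor FLT3L, precursors meet all the usual surface criteria for type 2 dendritic cells. They stimulate T cells poorly, so the sorted mixture makes the real cells seem feeble.

The other is a looser fit, since it concerns stimulating cells. Making the whole Piezo2 lineage responsive to a drug reaches the mouse colon's sensory nerves, but other nerves too. Females given the drug can suffer laboured breathing or die, probably through those serving the lung.

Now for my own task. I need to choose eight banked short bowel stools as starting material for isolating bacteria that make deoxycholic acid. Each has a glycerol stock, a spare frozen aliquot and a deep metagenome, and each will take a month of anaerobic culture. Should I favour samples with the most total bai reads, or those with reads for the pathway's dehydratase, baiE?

Again I'd be selecting by markers without knowing who else has them here. Total bai reads are my surface criteria or Piezo2 lineage, and producers are the cells I'm after. The equivalents of precursors and lung nerves are probably bacteria with similar enzymes doing other work. They could push a stool to the top of my list, and I'd spend a month plating it for nothing. The immunologists can stain their intruders and exclude them, but I have no such tag, so I need a more selective gene.

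Even baiA, baiB, baiCD, baiF and baiH together can occur in short bowel stool with virtually no secondary bile acids. I'll shortlist on baiE and, since its track record is short, assay the spare aliquots for deoxycholic acid. I'll count baiG and baiI in a sample's favour without insisting on them, as Eubacterium c-25 produces without a baiG ortholog. To avoid overlooking unusual producers, I'll put c-25, Dorea AM58-8 and uncultured Oscillospiraceae beside Clostridium scindens in the references. I'll start at 80% identity, because going lower could have me chasing baiE-like genes with no complete operon behind them.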